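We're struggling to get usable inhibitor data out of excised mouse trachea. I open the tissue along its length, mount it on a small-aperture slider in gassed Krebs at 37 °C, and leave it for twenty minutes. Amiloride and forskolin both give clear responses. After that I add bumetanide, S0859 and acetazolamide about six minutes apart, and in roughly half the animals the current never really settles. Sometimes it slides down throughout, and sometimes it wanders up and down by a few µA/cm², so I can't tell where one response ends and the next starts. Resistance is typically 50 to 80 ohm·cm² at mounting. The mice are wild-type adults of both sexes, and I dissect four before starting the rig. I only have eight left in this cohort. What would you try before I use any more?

I'd first stop dissecting four mice ahead. Tissue deteriorating while it waits is the likeliest cause, and your records may confirm it if the bad traces came from the longest waits. Your resistance is reasonable for mouse trachea.

1. Rule out the rig without using an animal. Run a blank membrane for a full experiment, including vehicle additions. If the offset drifts by more than about 1 mV, replace the bridges and check the electrodes. Keep temperature and bubbling steady, since at 60 ohm·cm² just 0.2 mV produces about 3 µA/cm² of wander.

2. Have the rig warm, gassed and zeroed, then dissect and mount one trachea at a time, ideally within ten minutes. If one must wait, keep it in cold, gassed Krebs with 10 mM glucose.

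3. Check the seal. Handle only the ends, clear the connective tissue so that it lies flat, and cover the aperture fully without overtightening. Track resistance throughout: a fall or jumps suggest damage or an edge leak, while wander with steady resistance points to electrodes or spontaneous secretion.

4. Allow 30 to 40 minutes to equilibrate. If the blank is quiet but tissue wanders, try 10 µM indomethacin on both sides from mounting to suppress prostaglandin-driven secretion. Keep it for all later animals if it helps.

5. Wait for a plateau or steady slope before each addition, usually 10 to 15 minutes. The forskolin response can decay by itself, and bumetanide and acetazolamide act slowly, so six-minute gaps can merge everything into one slide. S0859 can briefly increase the secretory current before inhibiting it, so read its effect after that has passed.

I'd pilot this on two mice, preferably colony surplus, giving one only vehicle after forskolin to show the natural rundown. Measure each drug response against the slope extrapolated from the preceding few minutes.

If the responses still overlap, use the remaining animals for bumetanide followed by S0859 and acetazolamide together. You lose the distinction between the two bicarbonate sources but get a larger step to measure.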